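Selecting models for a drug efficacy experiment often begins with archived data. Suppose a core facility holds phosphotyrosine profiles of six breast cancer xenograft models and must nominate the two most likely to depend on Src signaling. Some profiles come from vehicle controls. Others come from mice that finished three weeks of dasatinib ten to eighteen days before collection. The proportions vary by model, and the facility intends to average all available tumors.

Build the ranking from vehicle tumors only. Pooling assumes that a tumor returns to baseline once the drug has left the blood. Yet prolonged dasatinib can keep Src family kinases, their substrates and other targets underphosphorylated for one to three weeks. A model represented mostly by treated tumors could therefore be rejected because of its dosing history. Neither renewed growth nor an unremarkable transcriptome certifies such a sample as recovered.

1. Annotate every profile with its treatment and the days since dosing.
2. Adjust loading using channel medians from the immunoprecipitation supernatant.
3. For each site, divide a model's vehicle mean by the vehicle mean across the cohort.
4. Submit sites above 1.5-fold to kinase enrichment, and favor models enriched for Src family signaling.

Separately, calculate log2(treated / mean vehicle) within models that have both arms. Negative values across Src family kinases, CDCP1, tensin and ephrin receptors reveal what pooling would have introduced. This check matters because the duration of suppression is poorly mapped. The ranking is also an unvalidated predictor, so confirm the nominations by measuring growth under treatment.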